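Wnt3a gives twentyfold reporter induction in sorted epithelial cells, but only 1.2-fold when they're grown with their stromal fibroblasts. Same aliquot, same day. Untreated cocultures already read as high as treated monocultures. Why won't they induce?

Most likely the fibroblasts already supply Wnts and R-spondins, so the reporter is near its ceiling before you add Wnt3a.

Pretreat cocultures for 24 to 48 hours with a porcupine inhibitor, such as 100 nM LGK974, then titrate Wnt3a with the inhibitor still present. Include your original dose and time-matched vehicle wells. The inhibitor blocks Wnt secretion but spares the response to added ligand, so a lower baseline and restored induction would confirm this. If it works, that is also your assay condition, or you can use fewer fibroblasts.

If the baseline stays high, try a longer pretreatment in fresh medium, since Wnt already secreted remains active. Also check for a reporter artifact using a mutant-site control such as FOPflash, and normalize to an epithelial-specific signal, since fibroblasts may simply boost epithelial numbers. Include wells with 3 to 5 µM CHIR99021 to see whether the reporter can go any higher.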